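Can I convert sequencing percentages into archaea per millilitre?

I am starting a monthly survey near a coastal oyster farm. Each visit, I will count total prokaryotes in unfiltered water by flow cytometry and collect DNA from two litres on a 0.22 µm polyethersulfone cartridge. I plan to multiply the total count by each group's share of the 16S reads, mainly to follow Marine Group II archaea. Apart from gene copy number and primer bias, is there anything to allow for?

Yes, your count and your DNA describe different populations. Expect about a tenth of the cells, typically 9-15% with polyethersulfone, to leave in the cartridge outflow. They are smaller than average and enriched in Marine Group II, Pelagibacterales and small Actinobacteriota, so you would probably underestimate your target.

Save the outflow and count it, with a threshold low enough for dim cells. Divide by the unfiltered count N to get the passage fraction f. Then collect the outflow's cells on a 0.1 µm filter and sequence those too, accepting that a few will still escape.

Estimate each group as N × [(1 − f) × r + f × p], where r and p are its shares in the retained and passing fractions. For illustration, r = 2%, p = 10% and f = 0.12 give about 3% overall, half again the cartridge value.

Use 0.12 for planning, but measure f at every visit, since that default has limited support and depends on the membrane. Most abundant taxa occur in both fractions, so proportions should change more than your taxon list.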